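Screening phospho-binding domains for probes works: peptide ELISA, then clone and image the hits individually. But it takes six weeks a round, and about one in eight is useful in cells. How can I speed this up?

I'd move the cell test to the front and run it in parallel. Peptide ELISA rewards binding to dense, immobilised peptide, and misses folding in the cytoplasm, competing phosphoproteins and access to the real target, which probably explains your one in eight.

Order candidates as gene fragments or amplify them with common ends, then Golden Gate them into one fluorescent fusion vector with a ccdB dropout. Transfect in glass-bottom 96-well plates and image automatically before stimulation, after it and after kinase inhibition. Include a working probe and a binding-dead mutant on each plate, and only isolate and sequence clones for the winners. Once set up, two to three weeks a round is realistic.

Make the readout easy to score by anchoring the substrate at the membrane or mitochondria and measuring recruitment, with a nonphosphorylatable version as the counterscreen. Use the whole protein if you can, since FHA domains, at least, may also rely on contacts outside the phosphopeptide. Compare cells at similar, low expression, since excess probe hides recruitment. Then confirm winners on the endogenous target.

For thousands of candidates, enrich first by yeast display, sorting for expression and phosphopeptide binding with unphosphorylated peptide as competitor. If you lack automated imaging, keep the ELISA but add lysate competition and a melting temperature filter.

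Before switching, run your old successes and failures through the new assay to check that it separates them. If most failures aggregated, move to a more stable scaffold.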